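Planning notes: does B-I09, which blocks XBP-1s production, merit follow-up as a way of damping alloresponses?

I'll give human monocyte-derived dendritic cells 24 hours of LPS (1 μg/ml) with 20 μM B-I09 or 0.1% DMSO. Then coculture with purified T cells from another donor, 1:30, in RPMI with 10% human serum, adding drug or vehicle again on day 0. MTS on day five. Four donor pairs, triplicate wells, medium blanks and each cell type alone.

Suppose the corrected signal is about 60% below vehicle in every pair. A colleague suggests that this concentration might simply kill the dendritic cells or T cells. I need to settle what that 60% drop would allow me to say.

Let's start with what MTS measures, which is the total reducing activity in the well. At 1:30, dendritic cells contribute little directly, so the signal above our single-cell-type controls mostly reflects activated, expanding T cells.

Could killing explain the drop? We would need to lose many of the stimulators or responding T cells. B-I09 targets the IRE1 ribonuclease, on which these cells depend less for survival than heavily secretory cells do, and 20 μM is within its usual working range. Wholesale killing is therefore not my first expectation. Running each cell type alone with both drug and vehicle should reveal gross toxicity, although weak resting signals limit sensitivity and we would miss selective death of activated T cells.

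The other issue is where the drug acts. Because we add it again on day 0, both cell types are exposed, and direct T cell inhibition could supply much of the effect.

We can say that B-I09 consistently reduces the alloresponse as measured by MTS, and that it merits follow-up. We cannot yet call the effect nontoxic, dendritic cell specific or XBP-1s dependent. Next we should measure proliferation dye dilution with viability staining and live counts, confirm reduced splicing, and compare washed, pretreated dendritic cells with drug added only to the coculture.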